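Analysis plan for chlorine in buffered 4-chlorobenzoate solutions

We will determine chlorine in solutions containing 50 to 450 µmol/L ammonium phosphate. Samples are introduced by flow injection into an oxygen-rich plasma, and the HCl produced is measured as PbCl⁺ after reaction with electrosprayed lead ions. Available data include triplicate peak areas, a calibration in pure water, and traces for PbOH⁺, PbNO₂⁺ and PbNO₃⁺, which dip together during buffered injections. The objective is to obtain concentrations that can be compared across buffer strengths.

Correct each result using the chlorine response measured at its own phosphate level. To obtain this response, S, inject 25 µmol/L chlorine with 0, 50, 150, 300 and 450 µmol/L phosphate, and divide each net area by the phosphate-free value. Sample concentrations will equal their blank-corrected apparent values divided by S.

We will not normalize to reagent ions, because their loss is expected to be around three times the chlorine loss, creating a false upward trend with buffer strength. Lead's preference for chloride, suggested by its aqueous formation constants, probably lets the product PbH₂PO₄⁺ continue reacting with HCl.

We will scan for that ion and others, record the remaining reagent fraction, f, and fit the coefficient α in S ≈ f + α(1 − f). As this expression is unvalidated, it will serve only for rough interpolation on our setup. Acceptance will depend on spike recovery at low and high buffer strengths. Electrolyte blanks will establish the chloride background and the detection limit.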